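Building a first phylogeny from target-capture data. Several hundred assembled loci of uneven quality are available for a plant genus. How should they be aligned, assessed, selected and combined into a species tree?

I would align each locus with MAFFT, infer gene trees with IQ-TREE and combine them with ASTRAL, using a concatenated tree as a cross-check.

Start with recovery and paralogy, using HybPiper's statistics and paralog warnings if that was your assembler. Drop samples recovering less than roughly 20 to 25% of the target length, unless they are essential, and keep loci present in at least 50 to 70% of samples. Set aside loci with widespread extra copies, and include two or three close outgroups. Within a genus, exons plus flanking introns often give better resolution, while exons alone are safer if the flanks align poorly.

Align with MAFFT L-INS-i (--localpair --maxiterate 1000), trim lightly with ClipKIT or trimAl, and remove fragments covering less than about a third of the alignment. Summarise length, missing data and informative sites with AMAS, then inspect the outliers and a random twenty by eye. Unusually variable loci often contain paralogs or misalignment.

Run IQ-TREE per locus with -m MFP -B 1000. Use TreeShrink to flag abnormally long branches, remove the offending sequences, then realign and rerun. Select loci on quality and occupancy, never on whether they recover the groups you expect.

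Give the trees to weighted ASTRAL, which downweights uncertain branches, or collapse very weak branches before standard ASTRAL. Local posterior probabilities of 0.95 or more are conventionally strong. Then run a partitioned concatenated analysis with -m MFP+MERGE -B 1000 and calculate gene and site concordance factors, because 100% bootstrap support can hide extensive conflict.

Where the trees disagree on short branches, favour ASTRAL if the gene trees are informative, and report the conflict. Concatenation can do better when individual loci have little signal. If duplications are common, use ASTRAL-Pro with all copies, and if hybrids are suspected, try HybPhaser or a SNaQ network on a subset. Run twenty loci through the whole workflow first to catch naming and formatting problems cheaply.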